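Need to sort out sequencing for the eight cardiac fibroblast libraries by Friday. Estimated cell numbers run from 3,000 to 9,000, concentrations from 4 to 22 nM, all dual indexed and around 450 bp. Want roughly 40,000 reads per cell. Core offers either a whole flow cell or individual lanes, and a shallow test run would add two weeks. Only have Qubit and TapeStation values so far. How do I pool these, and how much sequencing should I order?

Pool in proportion to cell number and order about 2.2 billion read pairs. That assumes 48,000 cells in total, so substitute your actual sum, multiply by 40,000 and add 15%.

- Convert concentrations using each library's own size. At 450 bp, 1 ng/µL is about 3.4 nM.
- Calculate each volume as the library's fraction of total cells, times the total fmol wanted, divided by its concentration in nM. For 100 µL at 4 nM (400 fmol), a library with 6,000 of 48,000 cells at 10 nM contributes 5 µL.
- Top up with 10 mM Tris, pH 8.5, and predilute anything requiring under 2 µL.
- Confirm that index pairs are unique, and check the core's required volume and concentration.

Two NovaSeq X 10B lanes, at roughly 1.25 billion pairs each, would cover this. Take a whole flow cell only if it offers comparable output for less. For 10x 3' libraries, request 28/10/10/90 cycles with 1% PhiX.

I'd skip the test run. Qubit and TapeStation are adequate for pooling, provided there is no adapter dimer peak, which would need another 0.8x bead cleanup. Ask the core to qPCR the final pool. Your cell estimates are probably the largest error, so keep half of each library for topping up any that fall short.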